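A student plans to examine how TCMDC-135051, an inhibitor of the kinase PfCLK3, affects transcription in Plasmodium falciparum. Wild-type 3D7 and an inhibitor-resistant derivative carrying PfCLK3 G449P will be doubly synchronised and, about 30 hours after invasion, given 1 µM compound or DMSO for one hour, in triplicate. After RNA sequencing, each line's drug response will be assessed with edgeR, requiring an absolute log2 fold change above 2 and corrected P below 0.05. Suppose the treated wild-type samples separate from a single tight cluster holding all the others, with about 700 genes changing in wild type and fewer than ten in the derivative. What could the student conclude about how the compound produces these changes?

The obvious reading is that the compound changes these transcripts by inhibiting PfCLK3, since a resistance substitution in that kinase removes almost the whole response. This could mislead if the derivative were at a different developmental stage, already had the affected genes disturbed, or responded just below the strict cutoff. However, its treated and untreated samples cluster tightly with untreated wild type, which argues against all three. Off-target effects should also appear in both lines. The reading therefore holds: nearly all of the roughly 700 changes depend on PfCLK3 inhibition, whether they arise through altered transcription or through RNA processing and stability.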